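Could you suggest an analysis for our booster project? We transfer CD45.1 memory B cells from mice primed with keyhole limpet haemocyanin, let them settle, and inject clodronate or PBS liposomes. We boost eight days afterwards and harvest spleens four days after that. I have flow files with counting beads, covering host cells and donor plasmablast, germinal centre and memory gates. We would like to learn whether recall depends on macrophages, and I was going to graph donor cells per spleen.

Hold that graph until you know how many B cells those spleens contain. Clodronate can leave the entire B cell compartment much smaller twelve days on. If it were halved and your memory cells shared that fate, perfectly normal recall would yield half as many cells in every gate. The evidence is modest, other labs report mixed outcomes, and recall may behave differently, so this plan includes checks.

First, calculate lymphocyte and B cell totals from the beads, and give them their own panel. Count CD138-positive cells with dim CD19 as B cells, or you will discard plasmablasts.

Second, if treatment reduced the totals, base your conclusion on this value for each animal: 100 × events in the donor subset ÷ events in the total B cell gate. This is the change most likely to alter your answer. A boost can expand donors into a sizeable share of that gate, in which case put only host B cells in the denominator.

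Third, run transferred but unboosted mice with each kind of liposome, to see whether resting memory cells are lost along with their neighbours. Comparable donor frequencies mean that the ratio is reasonable. If donor numbers are preserved while host cells decline, the ratio would overstate recall after clodronate, and you should compare counts. If neither is comparable, divide boosted counts by the average unboosted donor count for the same treatment.

Fourth, work out what percentage of donor cells falls into each gate, since indiscriminate loss should preserve those proportions.

Finally, take logs of the normalized values and fit treatment with experiment as a block. Show every mouse, next to pool size and donor proportions.

I would claim a selective recall defect only where both the normalized value and the donor share decline. Lower serum antibody could corroborate plasmablast loss, though a smaller pool lowers it too. Your original graph remains useful for describing total output.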